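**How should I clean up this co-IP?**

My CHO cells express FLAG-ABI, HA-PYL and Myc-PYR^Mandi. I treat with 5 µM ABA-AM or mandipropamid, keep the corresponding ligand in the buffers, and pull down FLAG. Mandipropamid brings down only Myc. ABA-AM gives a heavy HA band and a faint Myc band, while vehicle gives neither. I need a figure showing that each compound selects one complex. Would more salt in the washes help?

**Best answer:** PYR^Mandi retains a weak response to its parent receptor's ligand, so micromolar ABA-AM can produce real complexes even with PYL competing. Mandipropamid does not detectably activate PYL, which fits your clean lane. Harsher washing could simply conceal genuine binding.

Run decreasing ABA-AM doses, reduce the buffer ligand to match, and blot both tags with unchanged washes and exposures. Include 200 nM, where stray binding should be less than about a tenth. Evidence for that dose is sparse and comes from imaging, so choose whichever concentration keeps HA convincing while Myc approaches vehicle levels.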